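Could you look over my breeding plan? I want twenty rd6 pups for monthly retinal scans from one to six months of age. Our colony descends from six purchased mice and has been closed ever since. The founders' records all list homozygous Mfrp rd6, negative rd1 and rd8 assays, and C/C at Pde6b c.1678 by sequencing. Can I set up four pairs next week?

People usually clear rd6 breeders with rd1 and rd8 assays alone, which miss Pde6b rd10 in exon 13. That matters when purchased stock carries rd10, since two carriers produce about one-quarter homozygous pups, whose outer nuclear layer is gone by six weeks.

Your records already settle this. The rd10 change is c.1678C>T, every founder was C/C, and no mice have entered since, so the descendants had no rd10 allele to inherit. Set up the four pairs next week and run your monthly scans as planned.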